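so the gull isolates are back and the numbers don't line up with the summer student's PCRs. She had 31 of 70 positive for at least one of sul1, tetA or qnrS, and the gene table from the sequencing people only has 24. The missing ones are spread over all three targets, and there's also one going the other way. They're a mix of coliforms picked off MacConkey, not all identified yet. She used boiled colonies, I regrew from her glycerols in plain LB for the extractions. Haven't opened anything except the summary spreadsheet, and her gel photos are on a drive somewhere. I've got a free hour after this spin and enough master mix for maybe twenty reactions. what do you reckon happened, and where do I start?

My best bet is that several are PCR false positives or came from mixed colonies, which are common off MacConkey, so your regrowth may have favoured a different organism. Next come genes lost in assembly or filtered from the table, then plasmid loss in plain LB. The reverse case could just be a failed boil prep.

Spend the hour on the files. List the mismatches by isolate and gene, looking for shifted numbering, then check her gels for faint bands, wrong sizes and dirty negatives. Make sure you're counting names like tet(A) and qnrS1. Ask the sequencing people for species, depth, contamination and a raw read search for all three genes. Good coverage across a gene means the assembly or reporting missed it. In that case, if they used CARD's RGI, ask for full-length, high-identity Loose hits too, since its default cutoffs can hide a close variant.

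Save the master mix for what's left, probably eight isolates at most. Run the disputed target on both your sequenced DNA and a boil prep straight from her glycerol. That's up to sixteen reactions, so drop an isolate if needed to fit positive and negative controls for each target.

If only the glycerol is positive, suspect a mixture, plasmid loss or a swap. Positive DNA with no matching reads calls for Sanger sequencing of the band, while two negatives point to her original call. Streak those glycerols today on MacConkey and on Mueller-Hinton with the relevant drug (low-dose ciprofloxacin, about 0.06 mg/L, for qnrS), so you can recover any carriers tomorrow.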